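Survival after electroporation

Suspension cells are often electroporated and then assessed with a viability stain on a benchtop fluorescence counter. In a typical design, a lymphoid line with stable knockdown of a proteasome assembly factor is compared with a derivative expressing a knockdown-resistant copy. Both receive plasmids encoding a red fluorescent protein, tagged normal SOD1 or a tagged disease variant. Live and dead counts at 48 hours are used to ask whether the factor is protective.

The baseline should be each line pulsed in buffer without DNA. Calculate survival as V(plasmid) / V(no DNA), where V is the live fraction, for all three plasmids.

A variant-to-normal ratio can mislead because proteasome-impaired cells may also succumb to normal SOD1, or even the tag. If both SOD1 forms halve survival, their ratio is one, just as in a rescued line that tolerates both. Trust ratios between plasmids only after seeing what each control costs in each line. How widely this sensitivity occurs is uncertain, so measure it directly.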